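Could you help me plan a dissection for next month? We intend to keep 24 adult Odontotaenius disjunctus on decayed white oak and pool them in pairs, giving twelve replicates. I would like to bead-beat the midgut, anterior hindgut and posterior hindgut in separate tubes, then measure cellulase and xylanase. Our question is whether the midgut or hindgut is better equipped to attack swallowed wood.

Empty the segments before anything gets homogenized. Whole midguts win in this beetle, yet roughly 80% of their activity stays behind when you collect the contents.

Slit each pair of segments in 100 µL of HEPES at that region's pH, opening the peritrophic membrane in the midguts. Collect the contents, wood included, and assay extracts of both liquid and solids. Sum these per gram of beetle, then combine the hindgut compartments. Expect about double the midgut's value, with cellulase the less secure lead. Base your ranking on those totals, and give the walls their own assay and column.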